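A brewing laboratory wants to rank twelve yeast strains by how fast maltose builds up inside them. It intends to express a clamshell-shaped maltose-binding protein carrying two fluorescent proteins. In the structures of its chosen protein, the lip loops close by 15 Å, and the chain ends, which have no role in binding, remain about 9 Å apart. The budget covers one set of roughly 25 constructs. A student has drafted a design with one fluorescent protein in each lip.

**1. Should the ranking be staked on the student's design?**

No, the chain ends are the better first choice. Inserting two whole proteins may stop the clamshell from folding or shutting. Ends that stay together can still give a signal, probably because closure reorients the fluorophores. Transfer depends on the orientation factor κ², which ranges from 0 to 4, as well as on distance.

**2. How should the constructs be spent?**

Fuse a donor to one end of the intact protein and an acceptor to the other through short linkers. Cross five donors with five acceptors, including native and circularly permuted forms. Test all 25, since good pairings are hard to predict. Keep those whose donor and acceptor peaks reproducibly change oppositely with maltose, whether FRET rises or falls. Evidence favouring this layout is limited, so use exposed loops away from the pocket if none responds.

**3. What must happen before strains are compared?**

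Tune the linkers, confirm reversible FRET by donor lifetime, and titrate with maltose, related sugars and mixtures. Then calibrate inside yeast, because fusion and surroundings can alter the response.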